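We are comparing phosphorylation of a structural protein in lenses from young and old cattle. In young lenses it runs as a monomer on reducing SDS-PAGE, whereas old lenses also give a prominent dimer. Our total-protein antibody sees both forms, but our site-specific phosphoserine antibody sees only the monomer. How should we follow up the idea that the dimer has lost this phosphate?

This pattern can arise either from absent phosphate or from an SDS-resistant dimer covering one epitope while displaying another. Masking is sparsely documented, so test it directly. Isolate the dimer, since your existing phosphorylated monomer would obscure the answer. Reserve some, and incubate the rest at length in reducing 2× SDS loading buffer, initially sampling between 5 and 60 minutes at 95°C. Blot both with each antibody. Phosphoserine appearing on liberated monomers supports masking. If no monomer is released, as with a covalently cross-linked dimer, the question stays open.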